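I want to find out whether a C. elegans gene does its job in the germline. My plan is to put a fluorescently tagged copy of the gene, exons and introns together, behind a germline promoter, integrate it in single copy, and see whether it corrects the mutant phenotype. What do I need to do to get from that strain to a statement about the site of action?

Rescue will tell me that the tagged protein works. To say where it works, I need to know where it is, and the promoter can't settle that. Single-copy genomic rme-2 under mex-5 can give signal in the intestine. My gene may behave differently, but my claim depends on confinement, so I have to look.

The comparison with untagged worms comes first. Gut granules glow by themselves, and with only my transgenic strain on the slide I could easily dismiss real signal. I'll grow both strains to the same age and image whole animals with identical settings, in the tag's channel and one other. I'll compare intestinal cells well away from the gonad.

If brightness and pattern match, I'll treat the glow as autofluorescence and go on to rescue, describing the protein as undetectable in the gut. If there is a clear excess only in the tag's channel, the tag is there. Should I need to know whether it was made there, I'll look for transgene RNA in the intestine.

Could I just inspect the sequence? No. GATA sites in native introns are one possible explanation for the rme-2 case, but the promoter fragment or insertion site could be responsible instead. I need the images whatever motifs I find.

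If the signal is real, my first attempt at removing it will be cDNA with synthetic introns, inserted at the same locus and imaged the same way. Losing the gut signal while the germline stays equally bright would implicate the native introns. If it persists, I'll turn to the promoter, other retained sequence, the insertion site or protein arriving from the germline.

Finally, I'll repeat the rescue with the rebuilt strain. I'll name the germline as the site of action once the mutant is rescued without the gut signal.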